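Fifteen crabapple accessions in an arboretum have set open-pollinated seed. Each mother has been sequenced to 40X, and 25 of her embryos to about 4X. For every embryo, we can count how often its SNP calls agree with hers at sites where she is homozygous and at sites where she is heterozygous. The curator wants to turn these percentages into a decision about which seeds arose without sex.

At a maternal homozygous site, a mismatch arises from either error or a foreign allele. Let e be the error probability and f the probability of carrying and detecting a foreign allele. Treating them as independent, the expected match is

M ≈ (1 − e)(1 − f).

One score cannot determine two unknowns. A match of 0.90 could mean e = 0.10 with no father, or e = 0.02 with f near 0.08. Borrowing a cutoff assumes that relatives share e, but it can differ greatly between genotypes at equal ploidy, coverage and chemistry.

The mother's own DNA has f = 0, so its match R estimates 1 − e, giving

f ≈ 1 − M/R.

Therefore, process one to three maternal libraries like the embryos, at 4X. Downsampling omits the variation in e between libraries. Plot R by mother, pool only those that agree, and set cutoffs at the controls' fifth percentile. When M is close to R, there is no evidence of outcrossing.

Selfing also gives f = 0 but loses heterozygosity, so clones must pass a heterozygous cutoff too. Check unusual families by flow cytometry.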